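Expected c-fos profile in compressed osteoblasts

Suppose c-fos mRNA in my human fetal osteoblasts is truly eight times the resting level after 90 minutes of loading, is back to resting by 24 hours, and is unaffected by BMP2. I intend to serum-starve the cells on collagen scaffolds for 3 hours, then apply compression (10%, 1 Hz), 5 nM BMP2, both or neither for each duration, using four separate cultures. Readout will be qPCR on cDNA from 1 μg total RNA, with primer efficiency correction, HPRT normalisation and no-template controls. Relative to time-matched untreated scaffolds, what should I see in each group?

Your readout is the ratio of c-fos to HPRT, so it will track the true change provided the treatments leave HPRT about constant. HPRT is a housekeeping transcript that turns over in hours, leaving little scope for movement within 90 minutes, and it would have to rise eightfold to hide your induction. There is more time for drift by 24 hours, but no particular reason to expect either treatment to shift it much. Even a 20% shift would only make a true value of 1 read as roughly 0.8 to 1.25, leaving the pattern intact. Time-matched controls account for the shared effects of starvation.

At 90 minutes, you should therefore see about 8-fold c-fos with compression alone and about 8-fold with compression plus BMP2, equivalent to roughly three cycles earlier, while BMP2 alone and untreated scaffolds sit at about 1. At 24 hours, all four groups should be at about 1.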